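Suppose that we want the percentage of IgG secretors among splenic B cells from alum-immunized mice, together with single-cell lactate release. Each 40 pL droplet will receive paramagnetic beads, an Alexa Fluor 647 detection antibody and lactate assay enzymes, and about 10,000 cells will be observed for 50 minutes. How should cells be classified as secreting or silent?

A negative call presumes a working detector, and this detector is confined with both a living cell and a second reaction. Such company can disable a probe that is stable with either alone, making failed detection resemble inactivity.

With the lactate reagents, many B cells destroy Alexa Fluor 647 throughout the droplet, probably by oxidation. Calling them silent risks undercounting secretors, while omitting them enriches for low lactate release.

Three classes are therefore needed: secreting, silent and unmeasurable. Encapsulate the same live preparation with and without lactate reagents, and record whole-droplet intensity every ten minutes. Assign a cell to the third class when its percentage loss exceeds the median plus three standard deviations of occupied droplets without those reagents. Only then classify the others by bead signal. Report all three classes, and if the third is large, quote the secretor percentage from the run without lactate reagents.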